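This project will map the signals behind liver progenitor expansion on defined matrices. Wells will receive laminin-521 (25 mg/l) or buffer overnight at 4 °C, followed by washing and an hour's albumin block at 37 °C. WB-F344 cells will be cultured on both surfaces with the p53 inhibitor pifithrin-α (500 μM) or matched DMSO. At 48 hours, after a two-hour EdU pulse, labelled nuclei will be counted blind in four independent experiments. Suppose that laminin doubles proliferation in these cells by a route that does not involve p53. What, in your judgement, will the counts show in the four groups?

If pifithrin-α did nothing but inhibit p53, your premise would predict a roughly twofold laminin advantage with or without it. That depends on the compound staying dissolved and the cells tolerating it. Its use as a p53 inhibitor in culture rests on concentrations of about 10 to 30 μM, and your 500 μM is roughly 17 to 50 times higher.

In warm, neutral medium, pifithrin-α cyclises within hours to a poorly soluble product, and precipitation becomes a concern at tens of micromolar. Your cells would therefore spend most of the 48 hours in saturated medium, probably with deposits settling on them. Growth arrest and toxicity unrelated to p53 are likely at that exposure, and I see no reason for WB-F344 cells or laminin-driven growth to be exempt. Matched DMSO controls only for the solvent. Because you are counting labelled nuclei, both detachment and reduced entry into S phase will lower the result.

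I also considered whether albumin blocking would leave the buffer wells too poorly adhesive for comparison. It can reduce early attachment, but serum, if present, and the cells' own matrix should lessen that over two days. Expressing EdU counts as a fraction of all nuclei would largely deal with it, and it doesn't change the overall prediction.

Taking buffer with DMSO as 1, I expect laminin with DMSO to be about 2, and both pifithrin groups to fall well below 1, possibly near zero, with sparse, damaged cells and little measurable laminin advantage. It could look as though the inhibitor had abolished laminin's effect, falsely implicating p53. Check whether 500 μM was meant as a stock concentration, then titrate over about 5 to 30 μM, checking for crystals, viability and suppression of an induced p53 target such as p21. At a tolerated, effective dose, or with p53 knockdown, the doubling should persist.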